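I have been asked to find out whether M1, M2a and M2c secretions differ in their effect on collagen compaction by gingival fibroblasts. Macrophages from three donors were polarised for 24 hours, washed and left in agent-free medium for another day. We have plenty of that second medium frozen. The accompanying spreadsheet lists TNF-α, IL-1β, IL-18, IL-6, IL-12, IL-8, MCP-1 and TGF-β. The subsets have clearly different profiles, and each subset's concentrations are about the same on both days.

Before thawing anything, I need to know whether these tubes contain what makes the subsets different. M1 cells can release most of their TNF-α, IL-1β and IL-18 on the first day. When that happens, the medium change discards the burst, and later collections may compact gels alike. I would then have to rebuild the early mixture from recombinant factors and check it by adding the polarising agents back.

The spreadsheet settles this. The distinguishing cytokines are as abundant after the wash as before it, so these cells kept secreting them. I can use the second-day medium as planned. A cocktail would cost extra work and leave out vesicles, lipids and proteins we never measured.

I will treat polymerised gels with each donor's three media and include a plain medium control, keeping serum equal throughout. I will photograph them at the start and at 24, 48 and 72 hours, calculate percentage compaction as 100 × (1 − area/initial area), and compare subsets within each donor.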